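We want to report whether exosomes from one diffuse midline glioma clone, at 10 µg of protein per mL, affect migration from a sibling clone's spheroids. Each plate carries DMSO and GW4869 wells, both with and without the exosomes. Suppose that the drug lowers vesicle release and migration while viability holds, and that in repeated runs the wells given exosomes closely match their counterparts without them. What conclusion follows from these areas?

Start with what each well records. Migrated area depends partly on spheroid size, so divide it by that spheroid's starting area and call the group mean M. The contribution of donor exosomes is then a difference between groups that are otherwise alike:

Gain in vehicle = M(DMSO + exosomes) − M(DMSO).

A value near zero would not settle the matter alone. In diffuse midline glioma spheroids, sibling exosomes can leave untreated cells detectably no more mobile, yet partly restore migration slowed by the exosome-release inhibitor GW4869. A second difference is therefore needed:

Gain under drug = M(GW4869 + exosomes) − M(GW4869).

A positive value would show activity in inhibited cells. For this to be a fair test, the drug has to reduce release without killing the cells.

These plates already supply both differences. The inhibitor lowers release, slows migration and spares viability, and neither gain appears on repetition. The condition that could have exposed a missed effect has thus been examined. Report that the preparation has no detectable effect on migration at 10 µg/mL, with or without GW4869.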